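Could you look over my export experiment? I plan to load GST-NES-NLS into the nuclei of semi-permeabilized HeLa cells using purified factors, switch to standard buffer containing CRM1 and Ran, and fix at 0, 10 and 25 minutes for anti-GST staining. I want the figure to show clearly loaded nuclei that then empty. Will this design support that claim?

It can, but cytoplasmic background may obscure both the loading and the emptying. Put 0.01% Triton X-100 in both the import and export mixes. It lowers that background, a little better by eye than 1% BSA, while nuclei still accumulate cargo and exclude antibodies.

Since leaking could look like export, verify integrity after the entire incubation. PARP antibody applied without further detergent should leave nuclei dark, yet stain a 0.25% Triton control. Unfixed nuclei should also exclude cargo-sized dextran. If dextran enters only with Triton, reduce the dose or use BSA. Otherwise, run the time course with Triton.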